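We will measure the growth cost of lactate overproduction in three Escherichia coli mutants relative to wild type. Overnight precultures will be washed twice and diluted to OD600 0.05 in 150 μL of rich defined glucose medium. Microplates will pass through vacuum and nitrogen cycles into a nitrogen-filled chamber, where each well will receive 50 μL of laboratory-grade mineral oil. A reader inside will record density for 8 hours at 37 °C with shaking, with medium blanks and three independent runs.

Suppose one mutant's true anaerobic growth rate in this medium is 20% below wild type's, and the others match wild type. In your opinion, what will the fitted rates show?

I'm wondering first about oxygen, because it wouldn't cancel in the ratio to wild type: respiration could relieve a fermentation defect and hide the mutant's cost. Air-saturated medium holds roughly 30 nmol per well, and the cycles should remove much of that. The oil goes in afterwards and, if not degassed, might bring another 50 to 80 nmol. Against that, I estimate that the inoculum can consume roughly 50 nmol per hour, rising as it grows. With nitrogen overhead and only a dwindling contribution from the plastic, oxygen should be largely gone in the first hour or so. Hiding the defect would take a sustained supply through most of exponential growth, and I don't see one here.

I also wonder whether lactate producers acidify their wells differently from wild type. They may, but early exponential growth produces only several millimolar acid, which a normally buffered defined medium can absorb. That difference should mainly affect the late slowdown and final density. Oil and path length are the same across strains, and after blank subtraction a constant optical factor drops out of the logarithmic slope.

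So I expect the fitted rates to show the affected mutant about 20% below wild type, with the other two matching it. If wild type grows at 0.9 per hour, for example, that mutant should come out near 0.72. I'd fit the log-linear stretch after the first hour or so and before the curves bend, since including the start could slightly narrow the gap.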